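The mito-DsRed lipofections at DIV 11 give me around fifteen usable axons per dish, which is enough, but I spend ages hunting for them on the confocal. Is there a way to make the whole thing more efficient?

Map each dish first, then let the stage do the hunting.

1. Take a fast 10x or 20x tile scan, using widefield if available, or an open pinhole and low laser power.
2. Mark about twenty candidates by following axons out from labelled cell bodies, using a consistent distance from the soma.
3. Switch to your imaging objective and work through the saved positions with focus lock on. Finish mapping before adding oil.

If tracing between scattered mitochondria is the slow part, replace about a quarter of the DNA with a cytosolic GFP plasmid to make each axon a continuous line. Without a motorised stage, use gridded dishes and note the good squares on a cheaper microscope beforehand. I'd keep the transfection sparse, since that makes axons easy to follow.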